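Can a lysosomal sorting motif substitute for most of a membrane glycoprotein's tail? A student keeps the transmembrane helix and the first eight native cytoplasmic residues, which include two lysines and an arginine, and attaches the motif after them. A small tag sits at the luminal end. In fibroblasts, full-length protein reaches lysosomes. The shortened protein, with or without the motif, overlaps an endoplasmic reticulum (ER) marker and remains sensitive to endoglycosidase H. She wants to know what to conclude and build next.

Question 1. When can the position of a cut make a working motif look inactive, and does that apply here?

Answer. It can happen when a cut flush with the helix removes the basic residues that help seat its cytoplasmic end. Her construct keeps the native flank, including its lysines and arginine. There is no missing anchor to restore, so she can read the result in the usual way.

Question 2. What do her observations support?

Answer. Imaging and glycan sensitivity agree that the shortened protein stays in the ER. The motif is not sufficient for lysosomal delivery in this construct, and something in the deleted region probably contributes to folding or export. The motif could still have a sorting role in the intact protein.

Question 3. Which constructs should come next?

Answer. She should proceed with ordinary deletion mapping, restoring progressively longer portions of the tail while keeping the motif. For each, she should measure the lysosomal share of whole-cell signal and endoglycosidase H resistance alongside full-length protein, using PNGase F as the fully deglycosylated control.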